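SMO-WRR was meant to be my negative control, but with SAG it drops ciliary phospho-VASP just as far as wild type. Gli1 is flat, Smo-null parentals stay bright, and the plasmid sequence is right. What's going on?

It's probably real. WRR can suppress ciliary phospho-VASP without inducing Gli1, so it's a negative control only for transcription. Your bright parentals argue against an off-target SAG effect.

Use the nulls or a cilia-excluded SMO as your negative control, and add A635S, which should weaken suppression, probably because PKA phosphorylates and releases it. It may not reach null levels, and these mutants may behave differently between systems, so check both readouts in your cells.

The mechanism is unresolved. WRR may retain some PKA inhibition or fail at another step. With wild type alongside, I'd test these:

1. Overexpression or saturating SAG may hide a partial defect. Compare cilia with matched, near-endogenous SMO levels and titrate SAG.
2. It may still clear GPR161 from cilia, so stain with and without SAG.
3. Gi is less likely, so expect suppression to survive pertussis toxin (100 ng/ml overnight).

Check that total ciliary reporter doesn't fall with SAG, and keep WRR, reporting both readouts.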